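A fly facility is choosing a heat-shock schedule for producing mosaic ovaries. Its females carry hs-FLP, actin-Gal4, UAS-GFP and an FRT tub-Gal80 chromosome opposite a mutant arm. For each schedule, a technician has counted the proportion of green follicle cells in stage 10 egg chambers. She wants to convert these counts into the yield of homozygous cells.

Green cells have two sources. A fraction m are mutant. Of the remainder, a fraction L glow despite Gal80, which can happen from stage 6, probably through excess Gal4. Assuming all mutants glow, the green fraction is G = m + (1 − m)L, so m ≈ (G − L)/(1 − L).

Raw counts can therefore overstate yield and dilute phenotypes. This leak is poorly documented, so measure L in stage-matched flies lacking FLP. Better still, count before stage 6 or use a Gal4-independent marker. When scoring marker loss, dissect gently and seek twin spots, because damage also erases fluorescence.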